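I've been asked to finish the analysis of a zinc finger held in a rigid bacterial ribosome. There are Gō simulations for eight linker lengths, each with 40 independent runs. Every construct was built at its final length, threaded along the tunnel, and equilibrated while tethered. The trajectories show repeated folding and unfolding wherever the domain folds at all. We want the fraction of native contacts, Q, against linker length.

Could the contacts inside the tunnel be artificially high? That worry arises when residues are added faster than a confined chain can move outward, apparently squeezing them together. These constructs each kept one length throughout and were equilibrated, so nothing was arriving and there is no elongation rate to test.

I'll do the standard analysis: discard equilibration, average Q within each run, and plot the mean and standard error across runs for every linker. I can read that curve as the equilibrium structure of the stalled constructs in this model.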